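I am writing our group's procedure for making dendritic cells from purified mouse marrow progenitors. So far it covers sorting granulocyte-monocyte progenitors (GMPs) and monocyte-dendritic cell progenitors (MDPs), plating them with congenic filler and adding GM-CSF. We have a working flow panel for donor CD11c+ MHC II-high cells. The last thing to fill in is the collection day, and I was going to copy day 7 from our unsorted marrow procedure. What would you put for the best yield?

Dendritic cell output peaks at different times for different progenitors: by about day 7 for MDPs, but after the second week for GMPs, whose dendritic cells are mainly CD32b-positive. A shared collection day, even delayed slightly, would forfeit most of the GMP yield.

Write two schedules. Collect MDP cultures around day 7. Give GMP cultures three weeks, refreshing half the GM-CSF medium every three to four days, with collection provisionally on days 16–21. As the evidence comes from one laboratory, have users verify the peak with absolute donor dendritic cell counts on days 7, 14, 17 and 21.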